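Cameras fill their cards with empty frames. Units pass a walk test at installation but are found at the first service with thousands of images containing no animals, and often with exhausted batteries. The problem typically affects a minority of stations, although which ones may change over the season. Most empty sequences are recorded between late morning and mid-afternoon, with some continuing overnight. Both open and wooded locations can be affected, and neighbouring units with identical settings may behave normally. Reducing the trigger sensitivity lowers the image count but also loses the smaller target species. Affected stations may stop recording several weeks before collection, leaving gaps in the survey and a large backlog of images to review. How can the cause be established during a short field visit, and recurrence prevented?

The likeliest cause is sun-warmed vegetation moving in the detection zone. The sensor responds to moving temperature contrasts, which explains the midday peak, while plant growth and changing sun angles shift the problem between stations.

Before moving an affected camera, flick rapidly through several empty sequences on a laptop and check the timestamps. Look for these causes, in order:

- Moving vegetation shows as the same stems or branches shifting between frames, including on windy nights. Cut it to ground level for 3 to 5 m ahead, slightly wider than the picture, and remove overhanging foliage.
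- Sun and moving shade produce bursts at similar times on clear days, often over rock, bare ground or water. Face the camera away from the equator and towards an evenly shaded background.
- An unstable mount makes the whole scene shift. Use a thick trunk or firm post, and secure loose strap ends.
- A faulty or damp unit often fires continuously regardless of conditions. Check the seals and replace it.

To confirm, leave the camera armed for ten minutes, then repeat with thick cardboard over the motion sensor, ideally around midday. Continued firing when covered indicates a fault, provided time-lapse is off. If the day is too calm to reproduce the problem, swap the unit with a well-behaved neighbour and see whether the blanks follow the camera or stay with the site.

Keep sensitivity high for the small species, mount at about 30 to 40 cm, and aim parallel to the ground at a point 2 to 3 m away. Use stills, lithium batteries and 32 GB or larger cards if supported. Recheck problem stations after one or two weeks, then trim monthly during the growing season. If blanks persist, move the station a few metres or add a 15 to 30 second delay, recording the change.

Run the backlog through MegaDetector, spot-checking its rejects, and treat the days after each camera stopped as missing effort.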